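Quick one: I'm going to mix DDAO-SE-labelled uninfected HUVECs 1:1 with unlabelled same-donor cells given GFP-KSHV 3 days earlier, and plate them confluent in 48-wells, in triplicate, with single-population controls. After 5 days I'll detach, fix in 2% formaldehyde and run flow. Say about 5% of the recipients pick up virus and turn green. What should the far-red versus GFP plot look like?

I'll follow the far-red label first. DDAO-SE attaches covalently to cellular proteins, so after unbound dye washes out, the signal declines through protein turnover and division. Could five days erase the distinction? A good stain starts roughly a hundredfold above background, and confluent HUVECs are contact-inhibited, so I'd expect perhaps one or two divisions at most. Even with turnover, that suggests a severalfold to tenfold loss, whereas merging the populations would take most of the original separation. Formaldehyde should retain the protein-bound dye, and the labelled-only control at day 5 will show where to gate.

Next I'll ask whether the two colours could meet without infection. Inoculated cells might swallow labelled debris, but that should give much weaker far-red fluorescence than a whole recipient has. A green cell stuck to a labelled cell would be more convincing, and a few percent of doublets could rival the expected signal. Thorough dissociation and singlet gating should keep that small, which I can check by mixing the two controls just before fixation.

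Then there's the GFP, which has to accumulate after the virus arrives. Recently infected recipients may be dim or still negative, so green cells can undercount transmission. Here, though, the 5% are specified as having turned green, so they should appear, probably dimmer than cells inoculated eight days earlier.

With far-red on the vertical axis and GFP on the horizontal, I expect two separate bands, each holding about half the events if growth and survival are similar. The upper band will be mostly GFP-negative recipients, about 47.5% of all cells, with a small tail or cluster in the upper right containing about 2.5% of all cells, or 5% of the far-red gate. The lower band will contain the inoculated cells, split between GFP-positive and GFP-negative according to how efficiently they were infected.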